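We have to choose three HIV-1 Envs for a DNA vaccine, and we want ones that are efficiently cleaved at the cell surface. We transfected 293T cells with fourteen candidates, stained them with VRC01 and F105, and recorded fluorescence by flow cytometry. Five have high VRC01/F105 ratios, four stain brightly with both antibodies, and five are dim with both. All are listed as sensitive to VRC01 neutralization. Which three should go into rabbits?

The shortlist depends on what produces a signal. Approximately,

fluorescence = background + surface Env × binding per Env.

Dividing background-subtracted VRC01 by F105 cancels surface Env, but reports cleavage only if VRC01 can reach its site. Cleaved, closed trimers exclude F105, and the glycan at position 197 can restrict VRC01 too, even when VRC01 neutralizes the isolate. The ratio then divides noise by noise. Your five dim candidates could include your best.

It follows that the denominator must lie outside the CD4 binding site and be largely indifferent to cleavage. Stain with both 2G12 and PGT121, since either epitope may be missing. Titrate cleavage-dependent PGT151 and PGT145 and non-neutralizing F105, b6 and 39F. PG9 is unsuitable because it can bind uncleaved Env. For each antibody, calculate:

score = (antibody − mock) / (expression marker − its mock).

Derive cutoffs from cleaved and uncleaved controls using the same marker. Keep candidates with high PGT151 and low non-neutralizing scores, regardless of VRC01. Reject strong non-neutralizing binders as uncleaved or open. Expressed candidates binding neither remain unresolved. PGT145 adds support, although its epitope can be absent.

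Low binding could mean hidden or missing epitopes, so compare retained and unresolved candidates with their cleavage-defective mutants. Hidden epitopes should emerge, perhaps modestly, at unchanged expression.

Because staining is indirect, immunoprecipitate plasma membrane Env with a cleavage-independent antibody that recognizes it. Choose your three from those showing gp120 with little gp160 beside an uncleaved control. Shedding induced by soluble CD4 cannot supply that fraction.

If a cleaved choice carries the 197 glycan and binds VRC01 poorly, try N197D, checking that quaternary antibodies still bind and 17b stays low.

The supporting evidence is narrow, which makes your own blots important. It does not establish that these choices will immunize better, and soluble versions need their own tests.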